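A short tail dangles from a protein, carrying a copy of the motif by which that protein pairs. It folds back and blocks pairing. Give the tail a mutation that normally destroys binding, and it can still block completely, probably because it's held so close to its target.

The general point is that a disabling mutation may only weaken, and some arrangements make a weak activity matter. Let's apply that to a booking calendar.

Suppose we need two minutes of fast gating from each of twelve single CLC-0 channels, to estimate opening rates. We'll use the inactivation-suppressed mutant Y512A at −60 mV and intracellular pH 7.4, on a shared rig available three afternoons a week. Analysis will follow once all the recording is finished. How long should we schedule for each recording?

If you said two minutes, you trusted a single substitution to switch something off. Our slow gate is like that mutant tail, impaired but working, although its influence comes from long closures and has nothing to do with tethering. Count those closures as fast gating, and your opening rates are too low. Discover them afterwards, and you're short of data.

Y512A inactivates roughly once a second here. You can't judge the loss by eye, because some closures are under 200 ms and mingle with the fast ones. So analyze a pilot first. Fit the fast zero-current time constant, cut out every closure beyond five times that, about 50 ms, and find the fraction of time remaining. Divide two minutes by that fraction to get your recording length, or switch to C212S, where nearly the whole record should be usable.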